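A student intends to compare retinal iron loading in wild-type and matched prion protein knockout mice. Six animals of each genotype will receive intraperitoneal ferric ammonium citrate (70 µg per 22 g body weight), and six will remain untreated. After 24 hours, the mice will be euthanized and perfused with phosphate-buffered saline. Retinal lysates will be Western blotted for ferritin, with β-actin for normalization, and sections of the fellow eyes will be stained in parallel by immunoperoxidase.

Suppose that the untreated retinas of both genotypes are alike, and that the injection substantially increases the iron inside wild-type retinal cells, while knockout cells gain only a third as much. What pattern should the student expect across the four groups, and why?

Ferritin should follow the iron here because of how its synthesis is controlled. When cytosolic iron is low, iron regulatory proteins bind the 5′ iron-responsive element of ferritin mRNA and block translation. Incoming iron releases that block, and 24 hours is ample time for the protein to accumulate.

One thing to weigh is that ferritin also responds to inflammation and oxidative stress, so a difference between the lines could have a cause other than iron uptake. The untreated retinas are alike, however, which argues against a standing difference. To erase or reverse the expected ranking, the injection would have to provoke a knockout-specific response strong enough to offset a threefold difference in iron gain. That is unlikely with about 3 mg/kg of ferric ammonium citrate, a modest dose containing only roughly 12 µg of iron per mouse. Ferritin from residual blood is also a minor concern, since perfusion removes most of it and all groups are handled alike.

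The student should therefore expect similar, low ferritin in the two untreated groups, a clear increase in injected wild-type retinas, and a smaller increase in injected knockouts, with β-actin essentially unchanged. The fellow-eye sections should show the same order, with the strongest ferritin staining in the treated wild types. The knockout cells gain less iron, so less of their ferritin mRNA is released from repression. Their rise need not be exactly one third of the wild-type rise, because ferritin is not strictly proportional to iron, and it may be subtle in the sections. The informative comparison is the increase over each genotype's own untreated baseline, and a blunted increase in the knockouts would be consistent with prion protein promoting retinal iron uptake.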